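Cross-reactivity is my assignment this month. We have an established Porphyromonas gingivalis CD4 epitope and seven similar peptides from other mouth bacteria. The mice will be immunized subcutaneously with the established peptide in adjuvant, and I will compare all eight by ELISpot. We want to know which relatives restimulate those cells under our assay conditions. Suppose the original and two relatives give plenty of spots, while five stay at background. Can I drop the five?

Dropping negatives is routine, and its flaw appears when mice are primed subcutaneously with whole P. gingivalis: a real epitope can go undetected, going by one instance without a priming control.

My mice, however, receive a single peptide in adjuvant. There are no competing bacterial epitopes, and strong recall to the original shows that priming worked. The very cells I am asking about are present and responsive, so the blanks answer my question. I'll score the five as not cross-reactive in this assay and continue with the other two.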